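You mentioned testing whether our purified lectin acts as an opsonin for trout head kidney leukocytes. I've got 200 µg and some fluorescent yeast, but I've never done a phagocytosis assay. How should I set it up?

Compare uptake of lectin-coated and buffer-treated yeast, then ask whether the lectin's sugar ligand abolishes any increase. First check that it binds or agglutinates your yeast, since otherwise you'll need a different target.

1. Press head kidney through a 100 µm mesh into cold L-15 with heparin. Spin on a 34/51% Percoll gradient at 400 g for 30 minutes without the brake. Wash the interface cells and resuspend at 2 million per ml in serum-free L-15, because serum contains competing opsonins.

2. Coat 10 million yeast in 100 µl with lectin at 0, 5, 20 or 50 µg/ml for an hour, then wash twice. Use Tris-buffered saline with 2 to 5 mM calcium chloride in case binding needs calcium. Each series uses under 10 µg.

3. Prepare control yeast with lectin preincubated in 100 mM inhibitory sugar, lectin with an irrelevant sugar, and BSA. Use 10% fresh trout serum for the positive control.

4. Mix 200,000 cells with a million yeast, in duplicate, for 60 minutes at 15 to 18°C. Keep a matching set on ice to measure binding alone.

5. Stop on ice. If the label is FITC, add trypan blue to about 0.2% just before reading to quench external yeast, checking that the ice control goes dark. For other labels, counterstain external yeast with calcofluor white.

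6. Score 200 cells per sample blind by microscopy, or collect 10,000 by flow, excluding free yeast. Report the percentage with internal yeast and the number of yeast, or fluorescence, per positive cell.

Practise on one fish without lectin, adjusting the time until roughly 10 to 25% of phagocytes are positive, which leaves room for an increase. Then test about six fish, analysing treatments as paired within each.

Disperse and recount the yeast after coating, because agglutinated clumps can mimic enhanced uptake. If the lectin was made in E. coli, check it for endotoxin and other bacterial carryover too.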